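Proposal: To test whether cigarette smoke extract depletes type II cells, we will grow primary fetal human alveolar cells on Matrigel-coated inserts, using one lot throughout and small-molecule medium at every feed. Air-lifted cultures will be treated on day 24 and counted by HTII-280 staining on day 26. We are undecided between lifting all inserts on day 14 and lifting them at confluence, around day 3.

Review: Many readers would fear that these cells will turn spindle-shaped over so long a culture, but that rapid change is a problem of the supplier's standard medium, which you aren't using.

What concerns me is that one option begins maturation before the population under study has formed. When multiplying and maturing favour different environments, changing over too soon sacrifices numbers.

Your type II cells arrive after the type I-like layer has closed, and may depend on it, although that is unproven. Exposing them to air from day 3 lowers the baseline in your controls. With fewer cells to count, a real depletion would be harder to detect, and the extract might be judged harmless.

Choose day 14. HTII-280+ cells build up better submerged and peak at about that time. Leave medium in both chambers until then, renewing it every two to three days, and lift for the ten days before treatment to mature junctions and surfactant production. Since these timings come from one laboratory, first stain submerged inserts from your lot on days 3, 7, 14 and 21, and lift where the type II percentage levels off.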